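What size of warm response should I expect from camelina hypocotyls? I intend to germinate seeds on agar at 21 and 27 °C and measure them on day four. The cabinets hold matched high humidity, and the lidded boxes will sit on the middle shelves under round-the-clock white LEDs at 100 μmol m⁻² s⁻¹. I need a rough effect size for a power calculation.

Most people would ask about the warm agar drying, but lids and humid cabinets should cover that over four days. The harder problem is that you want one effect size for a trait under several controls at once. Where signals interact, the gain from changing one depends on where the others are set, and sometimes on when the change arrives.

Your other signal is steady, fairly bright light from germination. Under those conditions, camelina's relative Arabidopsis lengthens by only about a fifth, because the blue-light receptor CRY1 masks its response. I would suspect a small effect in camelina too, although that needs testing. You could end up sizing a huge experiment around a weak response, or dismissing one that other settings would reveal.

Fix intensity, schedule and photoperiod as a package before calculating power. In Arabidopsis, dimming to about 10 lets warmth more than double the length. Staying at 100 but giving four cool days before four warm ones more than triples it, and 8-hour days can roughly triple it in bright light over a week. Don't assume that removing CRY1 always helps, either: in the first two regimes it lowers the percent response, and the reason is unknown.

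Run your present plan beside those three alternatives, each with a 21 °C control of the same age, using at least 30 seedlings per group and three independent sowings. If camelina shares the pattern, your present plan should give the smallest percent increase. Take the means and variation for your calculation from the regime you adopt.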